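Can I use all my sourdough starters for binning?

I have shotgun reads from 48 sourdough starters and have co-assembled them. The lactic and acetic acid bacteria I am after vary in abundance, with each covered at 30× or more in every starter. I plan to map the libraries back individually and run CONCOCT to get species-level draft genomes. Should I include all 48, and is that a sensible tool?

Include all 48 and run CONCOCT as planned. Filter out contigs shorter than about 1 kb, calculate coverage for each starter, and supply the table with all its columns kept separate.

A large sample count can become a problem when a fixed budget is stretched to around 1–2× per sample. Coverage then often approaches zero, and noise and pseudocounts distort the log profiles that CONCOCT models as Gaussian. In that case you would sequence fewer samples more deeply, or fit a multinomial mixture to raw counts. Evidence on the size of that penalty is mixed.

Your targets have at least 30× in every starter, so their profiles are well measured and the pseudocount is negligible. Discarding starters would only remove useful contrasts, and sparse counts give you no reason to switch tools.

Confirm the outcome in the ordinary way, by estimating completeness and contamination from single-copy genes and checking taxonomy against reference genomes. Look closely at bins containing near relatives, since strains can be hard to separate at any depth.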